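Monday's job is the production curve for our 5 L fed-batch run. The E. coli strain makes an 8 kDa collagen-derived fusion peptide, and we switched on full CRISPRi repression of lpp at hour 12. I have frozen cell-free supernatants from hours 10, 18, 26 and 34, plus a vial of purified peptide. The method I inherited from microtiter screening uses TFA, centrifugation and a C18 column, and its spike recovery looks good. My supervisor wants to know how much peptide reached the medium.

I need a gel first. With Lpp this depleted in a stirred tank, acid and HPLC can miss almost all the peptide, probably because outer membrane vesicles enclose it. That explanation is unproven, but neither a free spike nor microtiter success rules it out. I will heat whole, unacidified supernatant in SDS sample buffer, run dilutions beside purified peptide on a Tricine gel, and stain with Coomassie. Within the linear range, micrograms in the intact band per microliter of original supernatant equals g/L. Those are my reported values unless HPLC agrees across the run.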